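This method is for measuring how much a carbohydrate-binding module (CBM), joined to a catalytic domain by a glycosylated linker, contributes to biomass hydrolysis. The obvious control deletes only the CBM, but the leftover linker can enlarge the apparent benefit. For a fungal GH10 xylanase supplementing cellulases on milled rice straw, the linker-retaining form needs roughly four times the bare domain's dose to double glucose release. The full-length enzyme still beats both. Results differ between labs, so check for this penalty in your own system.

The linker probably binds straw nonspecifically, keeping the enzyme from xylan, although its bulk could instead hinder access. Neither thermostability nor activity on isolated xylan reveals the penalty.

Make three constructs in the same host: the full-length enzyme, the catalytic domain with its linker, and the bare domain.

Measure their melting temperatures and run hydrolyses well below the lowest. The bare domain can melt about 5 °C lower, possibly because a tight cut leaves its last helix incomplete, or because the linker itself is stabilizing. If yours melts lower, first try ending it a few residues beyond that helix, and keep the extension only if stability recovers.

Compare the constructs per mole on your biomass, in replicate. One way is to titrate each into a fixed cellulase mixture, from 0 to about 60 nmol per gram of glucan, and interpolate the dose D that gives equal glucose release at 24 hours. Use several yield targets and estimate uncertainty, since modest yield differences can become large dose ratios.

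Report D(bare domain)/D(full-length) as the net benefit of the CBM with its linker, and D(domain plus linker)/D(bare domain) as the apparent effect of the leftover linker. Their product is the benefit that deleting only the CBM would show. Neither control is guaranteed to isolate the CBM's own contribution.

The penalty holds for this xylanase on straw at 3% solids and low conversion, alone or with a minimal cellulase mixture. It is absent on isolated xylans and chromogenic substrates, where deleting only the CBM is enough to show that the module gives no benefit. For other enzymes, linkers, feedstocks or solids loadings, include the extra construct anyway if it is cheap to produce, and run a small comparison before carrying it through a costly series.

By default, make both truncations. Use either if they agree within error on your biomass, and otherwise report both.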